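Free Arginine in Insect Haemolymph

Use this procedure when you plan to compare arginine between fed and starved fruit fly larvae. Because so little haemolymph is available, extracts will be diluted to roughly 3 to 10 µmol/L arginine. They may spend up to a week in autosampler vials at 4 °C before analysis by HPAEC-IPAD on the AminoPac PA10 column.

1. Choose polypropylene for extracts, standards and blanks. Unwashed 1.5 mL glass vials add false arginine, about 0.6 µmol/L fresh and 2.4 after a refrigerated week.
2. Test any glass first, since its behaviour is known for only one supplier. Inject fresh and week-old water from both materials beside a low standard.
3. If necessary, soak glass in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. Retest, because cleared blanks might not stay clear.
4. Accept glass only if both blanks are negligible beside your lowest sample.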